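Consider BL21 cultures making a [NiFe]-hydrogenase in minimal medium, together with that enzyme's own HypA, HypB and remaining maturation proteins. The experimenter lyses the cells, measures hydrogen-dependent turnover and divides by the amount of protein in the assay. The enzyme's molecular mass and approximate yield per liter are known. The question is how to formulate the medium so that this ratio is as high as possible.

Each active complex contains one nickel, so demand in µM equals yield in mg/L divided by mass in kDa. Incomplete uptake makes this only a lower bound. Excess can reduce activity, so generous dosing is also unreliable. The optimum must therefore be measured: 1 µM satisfies some systems, while others inexplicably improve up to 100 µM. With evidence mixed between labs, test your strain in triplicate at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. Track growth, and take the least nickel that maximizes specific activity.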